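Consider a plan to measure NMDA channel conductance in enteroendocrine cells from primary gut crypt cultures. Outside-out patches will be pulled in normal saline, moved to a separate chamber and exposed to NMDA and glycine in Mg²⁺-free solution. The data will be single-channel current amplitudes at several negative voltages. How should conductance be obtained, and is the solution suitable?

An open channel passes i = γ(V − E), where γ is conductance and E is the reversal potential. External Mg²⁺ interrupts openings at negative voltages, so omitting it makes i easier to resolve. That omission causes trouble when a measurement needs established crypts to stay on their dish, since they can detach quickly. Here the membrane is excised and held by the pipette, and no term in the equation depends on matrix attachment. Keep the Mg²⁺-free solution, plot i against V, and take the slope as γ.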